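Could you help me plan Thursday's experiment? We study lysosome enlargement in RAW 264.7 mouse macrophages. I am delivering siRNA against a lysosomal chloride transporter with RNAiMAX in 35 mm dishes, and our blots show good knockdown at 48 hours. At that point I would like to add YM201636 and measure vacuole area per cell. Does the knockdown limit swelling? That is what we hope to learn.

The step that matters most is washing the cells at least three times before the inhibitor goes on. YM201636 can readily precipitate with transfection reagents, and a single exchange leaves some reagent behind. Less dissolved drug could mean smaller vacuoles, which is exactly the protection you are looking for. A 48-hour gap has not been shown to prevent this.

1. Plate knockdown, non-targeting siRNA, mock-transfected and untransfected groups, each with drug and vehicle dishes.
2. Choose the concentration and duration from a pilot in washed macrophages, since HeLa conditions may not transfer.
3. On Thursday, warm at least 8 mL of complete medium for each dish. Make the treatments in medium that has never touched RNAiMAX.
4. Remove the old medium. Gently add 2 mL of drug-free complete medium, rock, and aspirate. **Do this three times or more in every group**, without letting the cells dry.
5. Apply the treatments, note the time, and return the dishes to the incubator.
6. Just after dosing, and again before imaging, look for crystals or particles that the transfected vehicle dishes lack.
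7. Compare vacuole area in mock-transfected and untransfected cells given the same drug medium. If the mock response is weaker, or you find precipitate, rerun with additional washes before trying more drug.
8. Once those checks pass, compare knockdown with non-targeting cells.

Please do not take a clear stock or a few vacuoles as reassurance. The precipitate forms in the dish, and a fraction of the intended dose can still vacuolate cells. You can confirm any protection with apilimod, starting around 30 to 100 nM for four hours.

This advice rests on a bench observation. Neither the size of the loss nor the full list of reagents involved is known, so steps 6 and 7 are your check on whether three washes suffice.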